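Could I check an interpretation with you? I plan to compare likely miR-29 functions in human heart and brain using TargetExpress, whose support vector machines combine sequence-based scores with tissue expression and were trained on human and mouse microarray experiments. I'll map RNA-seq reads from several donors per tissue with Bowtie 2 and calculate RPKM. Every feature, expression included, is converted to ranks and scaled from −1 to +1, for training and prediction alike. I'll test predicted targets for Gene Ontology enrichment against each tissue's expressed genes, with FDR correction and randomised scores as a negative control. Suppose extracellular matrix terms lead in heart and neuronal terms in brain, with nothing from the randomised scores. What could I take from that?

Your model learned from microarray intensities, which have a background floor and a compressed range, whereas RPKM has zeros and a long upper tail. That would matter if it used raw values, but ranking puts both on the same scale. It then relies mainly on the platforms ordering genes similarly, which they broadly do. Disagreement is greatest among weakly expressed genes, and it would take widespread reordering to erase the leading categories.

I would also ask whether the terms merely reflect each tissue's abundant genes, since expression is an input. Your tissue-specific backgrounds remove much of that effect, and the randomised scores test the rest if expression was left intact during shuffling. In heart, abundance alone should favour mitochondrial and contractile terms, so matrix terms point to a real sequence contribution, consistent with miR-29's established collagen targets. The neuronal terms are somewhat less distinctive, because neuronal genes often have long 3′ UTRs.

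You can reasonably take this as evidence that miR-29's predicted targets differ by tissue, suggesting matrix regulation in heart and neuronal functions in brain. Using RNA-seq does not undermine that reading. These remain candidate functions, and showing actual repression, or which cell types are involved, would need a miR-29 perturbation.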